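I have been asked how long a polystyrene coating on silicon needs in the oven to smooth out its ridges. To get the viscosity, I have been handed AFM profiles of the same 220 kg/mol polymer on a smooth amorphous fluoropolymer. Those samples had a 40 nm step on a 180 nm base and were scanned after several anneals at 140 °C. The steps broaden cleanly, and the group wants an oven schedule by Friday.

Most people would fit a no-slip model and transfer that viscosity, but my schedule would come out about six times too short. Gentle flow suppresses slip without removing it. On this coating, polystyrene's slip length b plateaus near 300–350 nm above roughly 100 kg/mol, on the scale of monomer size times monomers between entanglements. Tens of nanometres suits only short chains. My base plus half the step gives h₀ = 200 nm, so I will multiply the fitted viscosity by 1 + 3b/h₀ ≈ 6, then check it against an identical film on silicon.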